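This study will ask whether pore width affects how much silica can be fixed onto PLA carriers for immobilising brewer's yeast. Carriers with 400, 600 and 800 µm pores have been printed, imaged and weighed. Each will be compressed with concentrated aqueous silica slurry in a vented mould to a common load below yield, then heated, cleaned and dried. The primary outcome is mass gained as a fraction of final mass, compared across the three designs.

Comparisons will use carriers pressed at one speed, provisionally 150 mm/min, maintained until the target load. Matching load alone is insufficient, because 1–5 mm/min can leave even wide pores poorly coated, probably through premature water loss from the slurry. Since the suggested 100–200 mm/min range has limited support from a different mineral, we will first plot mass gain against speed for each design, holding load and heating constant. The final speed must lie on all three plateaus. Sparse coatings will prompt inspection of the displacement log before being attributed to geometry.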